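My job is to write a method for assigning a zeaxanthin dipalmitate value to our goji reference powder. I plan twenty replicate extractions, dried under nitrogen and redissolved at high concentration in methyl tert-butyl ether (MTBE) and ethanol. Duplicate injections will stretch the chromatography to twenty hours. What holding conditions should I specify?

I am assuming that stored material will match fresh material, and my reflex is to ensure that with cold. But preservation can be selective, sparing only what is sturdy. Parasite spores kept frozen can still infect an easy host while losing a difficult one, probably because storage weakens them.

My weak point is a very apolar ester that probably crystallizes when cooled, even with MTBE present. At 10 °C I could lose half the signal in about six hours. Averaging replicates would just give me a reference value that is far too low.

I'll specify a 20 °C tray, where the signal lasts about a day, and 0.1–0.2% butylated hydroxytoluene at extraction for oxidation. Residues will stay dry at −20 °C until needed. Before assigning any value, I'll inject the strongest extract hourly for twenty hours and check that the slope is negligible.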